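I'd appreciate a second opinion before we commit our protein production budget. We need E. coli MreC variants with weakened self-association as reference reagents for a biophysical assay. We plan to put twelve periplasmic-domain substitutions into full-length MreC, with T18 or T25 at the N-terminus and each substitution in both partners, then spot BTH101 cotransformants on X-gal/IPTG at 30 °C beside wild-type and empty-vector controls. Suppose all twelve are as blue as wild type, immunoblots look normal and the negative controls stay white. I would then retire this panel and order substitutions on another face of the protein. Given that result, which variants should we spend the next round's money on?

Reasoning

Retiring the panel assumes that a weakened periplasmic interface would have made the colonies paler, so I need to decide whether this assay could show that. White negative controls exclude general background, and normal blots argue against large expression differences. Putting each substitution in both partners avoids pairing it deliberately with an intact surface. None of this demonstrates sensitivity to a loss of affinity.

Full-length MreC is anchored in the inner membrane, which concentrates and aligns the partners, so even weak association can reconstitute the cyclase. It also has a transmembrane segment, a coiled coil and a beta-rich domain, giving several possible contacts that could survive one substitution. Moreover, BTH101 is E. coli and retains its own MreC, MreD, PBP2 and RodZ. These could gather the fusions into the same complexes even if their direct contact were damaged. Finally, X-gal colour accumulates and saturates, so quite different affinities can look equally blue.

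Could all twelve simply be on the wrong face? They could, but I would expect much the same plate if several were exactly the weakened variants wanted. Liquid beta-galactosidase measurements would address colour saturation while leaving tethering and bridging intact. A new face screened in the same way would inherit the same ambiguity.

I am fairly sure this result cannot justify discarding the panel, though it does not tell me which substitutions work. I would spend the next round on the existing twelve, made at small scale as soluble periplasmic domains without the membrane anchor, alongside the matching wild type. I would compare self-association across concentrations where wild type measurably assembles, using sedimentation or light scattering, and check that weakened candidates remain folded before scaling up. Another face earns the money only if these behave like wild type in that direct measurement.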